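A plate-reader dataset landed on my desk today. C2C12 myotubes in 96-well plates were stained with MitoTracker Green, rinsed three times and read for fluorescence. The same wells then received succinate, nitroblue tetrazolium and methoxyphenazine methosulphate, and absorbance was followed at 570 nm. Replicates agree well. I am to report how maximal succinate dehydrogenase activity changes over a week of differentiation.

What matters most is that the dye went in before the enzyme was measured. Even 200 nM MitoTracker Green for 15 minutes can depress this activity, and changing the detector cannot undo something that happened in the cells. Neither rinsing nor the artificial electron carrier protects against it. My replicates may agree simply because they share the bias.

The evidence comes from airway smooth muscle at one dose, so myotubes need their own control. At each stage I will run stained and unstained sister wells with saturating succinate, fit the linear absorbance rise and subtract succinate-free slopes. The unstained wells supply the activity I report. The fraction lost is 1 − (stained rate/unstained rate), which I cannot assume stays constant during differentiation.

Since well averages answer this question, fluorescence can come from separate wells. If we later want volume and activity from individual cells, I will move to confocal imaging with matrix-targeted GFP, confirm that it leaves activity unchanged, and use it throughout, because it can give larger volumes than dye.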